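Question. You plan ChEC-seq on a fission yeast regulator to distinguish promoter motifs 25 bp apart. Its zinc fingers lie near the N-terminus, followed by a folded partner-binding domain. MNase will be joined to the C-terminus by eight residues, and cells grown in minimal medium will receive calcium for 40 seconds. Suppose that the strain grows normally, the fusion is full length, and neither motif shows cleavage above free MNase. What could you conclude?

Model answer. Binding is being reported by an enzyme attached at a distance from the part that binds. A signal therefore requires two things: the protein must occupy the site, and its passenger must be able to touch the target. When a bulky structure holds the attachment point away, a brief connection may satisfy the first requirement and defeat the second.

Here the partner-binding domain could hold MNase off the DNA, with only eight residues to bridge the gap. Occupied motifs would then be scored as empty. Growth and protein size say nothing about that gap. Budding yeast Rap1 shows the danger, since its C-terminal fusion cuts strongly with 33 residues and undetectably with eight, probably for lack of reach. For this regulator, the same failure is only a suspicion, but it prevents any conclusion about occupancy.

Shortening the linker is not a dependable way to separate close sites, and may leave the pattern unchanged even when cutting survives. Rebuild with the established linker of about 33 residues, including triple FLAG, and run both strains together. Sample from 10 to 60 seconds after calcium and subtract equally normalised free MNase counts. If the short linker is at fault, motif-centred cleavage should appear with the long one. Then mutate each motif separately to assign the cuts.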